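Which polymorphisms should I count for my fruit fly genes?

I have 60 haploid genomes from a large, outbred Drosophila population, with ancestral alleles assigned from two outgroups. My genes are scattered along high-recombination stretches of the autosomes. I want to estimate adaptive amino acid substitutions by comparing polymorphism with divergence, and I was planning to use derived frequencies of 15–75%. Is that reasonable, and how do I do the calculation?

Check linkage first, because it decides whether your window needs rethinking. In non-recombining sequences, a sweep carries its entire background along, fixing weakly deleterious mutations as it goes. High-frequency polymorphisms then hold the signal of relaxed constraint, and cutting them out tends to overstate adaptation. With such data, you would have to distinguish hitchhiking, clonal interference and background selection before choosing cutoffs.

Your genes lie in high-recombination regions of an outbred population. Crossing over separates a favoured allele from all but its nearest neighbours, so that wholesale dragging does not apply. Go ahead with 15–75%.

1. Remove poorly aligned codons and sites with ambiguous ancestry. Use the same sites for polymorphism and divergence so that the counts are comparable.
2. Count non-synonymous and synonymous substitutions on your population's lineage, calling them kA and kS. Correct for multiple hits if divergence is appreciable.
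3. Count the non-synonymous and synonymous polymorphisms in the window, calling them PA and PS. With 60 genomes, that means derived alleles present in 9 to 45 copies. The lower cutoff removes many harmful variants that will never fix, while the upper one excludes beneficial variants nearing fixation.
4. Calculate a = kA − kS × PA/(PS + 1). The subtracted term is the number of amino acid substitutions expected without adaptation. Divide a by kA if you want the adaptive fraction.
5. Obtain an interval by resampling genes with replacement and repeating the calculation. Your widely spaced loci are approximately independent units.
6. Report the estimate, its interval, the window and all four counts.

The ordinary cautions about McDonald–Kreitman estimates remain. Some mildly deleterious variants persist above 15% and pull the estimate down, which you can check by raising the lower cutoff and seeing whether the answer climbs. Changes in population size and selection on synonymous sites can also affect it, so state those assumptions when you write up.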